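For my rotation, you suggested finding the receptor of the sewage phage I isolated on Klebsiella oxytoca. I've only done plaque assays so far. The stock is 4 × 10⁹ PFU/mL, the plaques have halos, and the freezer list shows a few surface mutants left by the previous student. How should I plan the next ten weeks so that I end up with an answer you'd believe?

Start with capsule as your hypothesis, since halos usually indicate a polysaccharide depolymerase, with O antigen as the runner-up. I'd believe a mutant that loses both adsorption and plaquing, and regains both when you restore the gene.

In weeks one and two, plaque-purify the phage, verify the freezer mutants and spot tenfold dilutions on them. They're only informative if their parent is susceptible. Learn the adsorption assay too: mix 10⁸ cells/mL with 10⁵ PFU/mL for ten minutes, spin and titre the supernatant against a cell-free control.

In weeks three and four, plate ten independent cultures with about 10⁸ PFU each. Take one survivor from each, restreak twice, and check resistance, colony appearance and adsorption. Send about six for genome sequencing, together with the parent. If a rough mutant still binds, it may retain some capsular polymer. That varies between strains, so before proposing another receptor, compare different capsule mutants at 10 and 60 minutes and check their polysaccharide on an Alcian blue gel.

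Use weeks five to eight to identify genes or pathways hit repeatedly and complement one or two mutants, with empty-vector controls. Check antibiotic sensitivity early, because K. oxytoca is naturally ampicillin resistant. If cloning stalls, several independent hits in one locus plus a matching defined mutant still make a good case.

Keep the last fortnight for three biological replicates and writing up. Freeze every mutant as soon as it's pure, as some revert.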